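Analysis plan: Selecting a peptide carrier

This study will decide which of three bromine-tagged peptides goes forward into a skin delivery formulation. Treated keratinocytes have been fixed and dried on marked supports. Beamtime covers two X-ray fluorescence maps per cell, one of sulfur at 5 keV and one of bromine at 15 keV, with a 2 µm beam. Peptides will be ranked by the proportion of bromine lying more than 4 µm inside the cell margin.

Acquisition order. All bromine maps will be completed before any study cell is exposed at 5 keV. Low-energy scanning can contract fixed, dried cells, so a margin recorded beforehand could make a peptide that merely coats the surface rank as the best carrier. Registration on support marks would not undo that contraction. Sulfur will therefore be mapped last, at the minimum usable dwell established on spare cells.

Verification. Shrinkage has not been seen consistently across laboratories, and its size is unknown. We will assess it from photographs taken before and after scanning, and inspect the maps for distortion along the slow axis.

Margin definition. Full spectra will be fitted and the maps registered on the marks. A sulfur margin will be accepted if it lies within about 2 µm, or one beam width, of the zinc margin from the 15 keV scan. Otherwise, the zinc map or initial photograph will supply it. Sulfur mapping will be omitted where zinc alone is adequate.

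Ranking. Scores will use only accepted margins. Any cell accidentally exposed at 5 keV first will be reported separately.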